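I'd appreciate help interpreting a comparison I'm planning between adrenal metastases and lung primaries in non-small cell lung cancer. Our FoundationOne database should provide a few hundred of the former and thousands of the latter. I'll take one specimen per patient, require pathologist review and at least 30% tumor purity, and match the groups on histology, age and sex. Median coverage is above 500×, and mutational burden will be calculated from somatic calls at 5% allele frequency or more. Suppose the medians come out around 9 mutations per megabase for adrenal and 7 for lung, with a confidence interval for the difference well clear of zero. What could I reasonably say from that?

Let's imagine we report 9 versus 7 and it turns out to be wrong, although every specimen passed review. Working backwards, we would need something that removes about two mutations per megabase, over a fifth of the count, preferentially from the lung samples.

Our first suspect is purity, because a shared minimum doesn't guarantee equal distributions, and lung specimens might carry more stroma. So let's put up the numbers. At 30% purity, a clonal heterozygous mutation in a diploid region has an allele frequency of about 15%. At 500×, that gives roughly 75 supporting reads and sits three times above our cutoff. Modest differences in depth will hardly matter. We do lose subclones, specifically those below about a third of tumor cells at 30% purity, compared with a sixth at 60%. But to explain the whole gap, we would need both a large purity imbalance and a substantial share of mutations in that narrow window. A small contribution is plausible, but the full difference is unlikely, and comparing within purity bands would readily show its size.

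Next we ask who ends up in each group. These are different patients, and matching leaves smoking history, driver genotype, stage and prior treatment free to vary. Fewer EGFR- or ALK-driven tumors in the adrenal group, for example, could raise its median. That could explain a meaningful part of the gap, but the measured difference would still be real. It limits what we can say about the cause.

We can therefore reasonably say that, in this clinically sequenced population, adrenal metastases have a modestly higher median mutational burden than matched lung primaries, by about 2 mutations per megabase, or roughly 30%. The distributions will overlap widely, and the comparison doesn't establish that burden rises during spread within a patient or that adrenal lesions respond better to immunotherapy.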